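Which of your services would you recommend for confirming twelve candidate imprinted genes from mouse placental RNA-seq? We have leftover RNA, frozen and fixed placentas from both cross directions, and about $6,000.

I'm an AI assistant and don't offer laboratory services, but I'd buy targeted amplicon sequencing from a core facility, then in situ hybridisation for maternally expressed hits. These are rough allowances, so get quotes.

1. Spend about $2,000 on allelic ratios. Use six placentas per cross direction from several litters, preferably fresh extractions with the decidua trimmed off. Cover two SNPs per gene, keep primers off strain variants, and aim for 5,000 reads per amplicon. Include duplicate reverse transcriptions, no-RT controls, a known imprinted gene and F1 fetal DNA as a 50:50 standard.
2. Allow $300 for qPCR of a decidual marker such as Prl8a2. Maternal tissue mimics maternal expression in both crosses, so resequencing alone would confirm the artefact. Markers and bulk decidua corrections can miss the specialised maternal cells clinging to invasive trophoblast.
3. Put about $2,700 towards RNAscope on fixed placentas for your best two or three maternal candidates, to see whether fetal or maternal cells express them. Maternal signal at that interface makes the bulk ratio uninterpretable, even if trophoblast is positive too.
4. Keep the remaining $1,000 for repeats or bisulphite amplicons at candidate control regions.

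Report maternal hits as unresolved until you can show fetal bias directly, using cultured F1 trophoblast or embryo transfer into genetically distinguishable mothers.

Pyrosequencing is a good alternative to amplicon sequencing if your core already runs it, while Sanger sequencing is enough for nearly monoallelic genes. If all the survivors are paternally expressed, skip RNAscope and put that money into methylation.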